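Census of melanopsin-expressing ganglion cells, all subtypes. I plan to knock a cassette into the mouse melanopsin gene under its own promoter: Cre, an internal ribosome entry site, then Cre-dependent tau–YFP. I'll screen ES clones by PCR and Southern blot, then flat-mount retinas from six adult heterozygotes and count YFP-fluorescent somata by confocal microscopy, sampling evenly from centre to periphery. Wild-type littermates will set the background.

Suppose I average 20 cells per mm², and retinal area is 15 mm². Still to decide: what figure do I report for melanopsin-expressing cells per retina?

Your arithmetic gives 20 × 15 = 300 fluorescent cells per retina, but that is a census only if every expressing cell makes enough YFP to see.

In this cassette, Cre merely unlocks the reporter. YFP is still transcribed from the melanopsin promoter, so its brightness follows each cell's melanopsin expression, without the amplification you would get from a separate, strong promoter. It also comes from one allele, is translated from an internal ribosome entry site, which is usually less efficient, and is spread into neurites by tau. M1 cells express melanopsin strongly, but other subtypes, especially M4 to M6, express so little that even antibody detection can need amplification. Wild-type littermates establish background but cannot tell you how many cells fall beneath it.

This loss would be tolerable if the dim cells were a small minority, but non-M1 cells are the majority. The accepted mouse total is roughly 2,000 or more, with M1 cells alone in the high hundreds. Your count would therefore be several-fold low and probably misses some M1 cells too.

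I wouldn't report any total from this design. You can report about 300 detectably YFP-positive cells per retina, as a lower bound probably dominated by M1 cells. For all subtypes, knock in Cre and cross to a strong, independently driven reporter such as Ai9 or Ai14, counting RBPMS-positive labelled cells. Since that also marks past expression, confirm adult expression with amplified melanopsin staining or in situ hybridisation, or deliver the Cre-dependent reporter by AAV in adults.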